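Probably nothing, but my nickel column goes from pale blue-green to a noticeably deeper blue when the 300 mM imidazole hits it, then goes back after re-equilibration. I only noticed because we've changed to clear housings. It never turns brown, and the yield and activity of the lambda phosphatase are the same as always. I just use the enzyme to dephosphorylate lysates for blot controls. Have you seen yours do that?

That colour change is normal. Imidazole replaces water around the bound nickel, which deepens the blue, and the colour reverts as it washes out. Brown would suggest nickel reacting with a reductant such as DTT, and white would mean it had been stripped. With your yield and activity unchanged, carry on using the column as you are.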